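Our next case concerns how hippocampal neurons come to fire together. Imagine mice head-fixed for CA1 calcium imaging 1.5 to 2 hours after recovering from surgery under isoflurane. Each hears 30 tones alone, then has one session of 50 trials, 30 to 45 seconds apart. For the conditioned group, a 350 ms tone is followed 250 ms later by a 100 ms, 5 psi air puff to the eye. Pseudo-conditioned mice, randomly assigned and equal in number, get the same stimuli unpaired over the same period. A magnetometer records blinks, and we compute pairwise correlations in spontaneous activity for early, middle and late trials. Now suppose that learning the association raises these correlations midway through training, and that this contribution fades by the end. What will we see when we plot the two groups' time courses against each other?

We can think of each curve as the sum of what the session does to any mouse and what learning the association adds. Fifty trials take roughly 25 to 38 minutes, so we might wonder whether restrained mice grow tired or inattentive, shifting their correlations late in the session. They may, but to mislead our comparison that drift would have to differ substantially between groups. Our mice are randomly assigned, held for the same time after the same surgery, and given the same tones and puffs. We therefore expect fatigue to bend both curves in much the same way, leaving the gap between them to reflect the pairing.

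In early trials, before much has been learned, we should find similar correlations in the two groups. In the middle trials, the conditioned group gains the extra contribution from learning, while the pseudo-conditioned group has no tone-puff association to acquire. By the late trials that contribution has faded, although the magnetometer may still record well-timed blinks to the tone in mice that have learned. The control curve need not be flat, so we test the interaction between group and training stage, with each mouse as a replicate.

We will see two curves that start together, separate midway with the conditioned group higher, and converge again by the end. If we subtract the pseudo-conditioned curve from the conditioned one, we get a hump that peaks in mid-training.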